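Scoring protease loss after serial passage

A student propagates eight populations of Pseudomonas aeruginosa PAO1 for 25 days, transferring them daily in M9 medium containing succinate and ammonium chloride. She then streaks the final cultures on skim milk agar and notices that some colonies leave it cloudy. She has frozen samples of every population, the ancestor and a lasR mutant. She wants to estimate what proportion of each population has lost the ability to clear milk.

Halo counts can mislead when they stand in for cooperation in populations living on protein. There, rpoS mutants clear milk normally while exploiting an aminopeptidase secreted by their neighbors. These cultures, however, obtained carbon from succinate and nitrogen from ammonium. Their growth required no extracellular protein digestion, so an rpoS mutant would have had no such service to exploit. The ordinary milk assay answers the student's question.

1. Dilute a sample of each population and spread it on LB agar to obtain well-separated colonies. Avoid a preliminary round of liquid culture, which could shift their proportions.

2. Choose about 100 colonies per population at random, without favoring large or typical ones.

3. Patch them onto quarter-strength LB agar containing 4% skim milk, spaced so that clearing zones will not merge. Use plates of uniform depth, and include the ancestor and the lasR mutant on each.

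4. Incubate for 18 hours at 37°C. Read all plates at the same age, because zones continue to widen.

5. Compare each patch with the controls and record normal, reduced or absent clearing. Repeat doubtful patches and any that failed to grow. Repeat the whole plate if its controls cannot be distinguished.

6. For each population, calculate p = number without clearing/number scored, and attach a binomial confidence interval. With 100 colonies, the 95% margin is at most about ten percentage points. List reduced clearing separately.

7. Present all eight proportions with their mean and spread. The independently passaged population is the unit of replication.

The result should be reported as the frequency of isolates that no longer clear milk. It describes a phenotype, and it does not by itself identify the mutated gene or imply that these isolates were cheating.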